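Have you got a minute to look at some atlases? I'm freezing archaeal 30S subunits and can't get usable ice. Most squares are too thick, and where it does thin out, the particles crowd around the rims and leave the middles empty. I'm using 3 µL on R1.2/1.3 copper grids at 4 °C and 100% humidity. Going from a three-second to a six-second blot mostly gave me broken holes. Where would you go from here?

I'd go back to a three- or four-second blot and try grids with a 2 nm continuous carbon film. Your ice is probably thinning too far in the hole centres and pushing particles to the rims, while the mostly thick squares suggest uneven wetting. Carbon holds the particles in place, and a 30S has enough contrast to tolerate it.

For the next session, I'd work in this order:

1. Check the glow discharge. Try 15 to 25 mA for 30 to 60 seconds on holey grids, or about 10 seconds on thin carbon, and use them within half an hour. The drop should spread readily. If it beads, fix that first.

2. Check the buffer. Several percent of leftover sucrose or glycerol makes blotting harder and reduces contrast, so bring it down, keeping your magnesium. If these are halophile subunits, keep the salt they need too.

3. Match the concentration to the support. Start around 50 to 100 nM on carbon, with a 30-second wait before blotting. Open holes usually need more, around 0.3 to 1 µM. An A260 of 1 is roughly 70 nM.

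4. Blot gently. Use fresh filter paper and a lower force, and make duplicates at 2.5, 3.5 and 4.5 seconds. Paper left in the humid chamber gets damp and blots inconsistently.

The atlases should help you choose, though I'm going on your description here. Thick domes within squares suggest poor wetting, uniformly thick ice suggests viscosity or poor paper contact, and a steep gradient across every grid suggests pad alignment. Freeze one grid with fresh, sugar-free buffer too. If that is also bad, the problem is the grids or the plunger.

If particles still clump at the rims on carbon, try keeping about 12% sucrose during concentration and diluting to about 1.2% just before freezing. A little sucrose can help human 60S subunits spread evenly. That may not carry over to archaeal 30S, so compare clumping and contrast with and without it.

If carbon gives you preferred orientation, return to open holes with about 0.005% Tween 20 or DDM and the higher particle concentration. And before discarding your current grids, look at the intermediate squares. If the particles near the rims are separate and intact, you can collect there by targeting off-centre.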